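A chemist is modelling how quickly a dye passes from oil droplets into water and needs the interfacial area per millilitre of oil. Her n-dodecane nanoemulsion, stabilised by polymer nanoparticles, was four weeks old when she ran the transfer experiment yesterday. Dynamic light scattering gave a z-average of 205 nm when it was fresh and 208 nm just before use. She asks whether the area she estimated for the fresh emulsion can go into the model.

The usual reasoning takes an unchanged z-average to mean unchanged droplets, but one average cannot fix a distribution. Curvature makes oil in small droplets more soluble, so dodecane diffuses into larger ones and area is lost. Light scattering measures all sizes together, and its z-average can miss this, for reasons still unresolved.

We therefore need a signal that separates sizes. Under centrifugal acceleration a, a droplet of diameter d and density difference Δρ feels a net buoyant force πd³Δρa/6. At creaming velocity v, water of viscosity η exerts a drag of 3πηdv. Equating them gives d = √[18ηv/(Δρa)]. Doubling the diameter quadruples the speed, so analytical centrifugation pulls a coarse population clear of the rest.

She should run replicates of the aged emulsion and a matching fresh one, then overlay their volume-weighted distributions, checking width, mean and tail. Area per oil volume is 6Σ(fᵢ/dᵢ), where fᵢ is the volume fraction in size class i. Using the oil's density ignores the denser shell and biases absolute sizes, so she should compare relative areas. Her earlier estimate carries over only if they agree within replicate scatter.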